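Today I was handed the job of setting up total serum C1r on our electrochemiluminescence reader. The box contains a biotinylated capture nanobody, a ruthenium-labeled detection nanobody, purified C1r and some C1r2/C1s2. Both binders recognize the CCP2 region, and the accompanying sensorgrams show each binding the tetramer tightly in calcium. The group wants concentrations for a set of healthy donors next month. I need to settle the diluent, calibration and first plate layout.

I notice that none of those sensorgrams involved C1q, and each tested just one binder. In my samples nearly all C1r will be inside calcium-dependent C1, where the CCP2 sites are probably inaccessible. A sensitive reader cannot report a sandwich that never forms. I could calculate that C1 ought to fall apart at 1:100, but detection can fail at that dilution even without added calcium. I need to chelate.

First, I will make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, which takes 1 mL of 0.5 M stock per 100 mL. No calcium goes in.

Next, I will dilute serum 1:100 in it. A serum at 50 µg/mL becomes 500 ng/mL, so I will continue diluting in the same buffer until I am within the curve. The C1r calibrator gets identical treatment. If I substitute tetramer, its mass times 0.52 gives C1r mass.

Then I will capture for two hours at 37 °C, wash, add the labeled nanobody, wash again and read. Preincubation is not known to be necessary, so I will compare direct loading against an hour in EDTA at 4 °C.

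My most informative wells will hold serum and purified C1r, each with and without EDTA. If only serum improves, that indicates unmasking. I also want more EDTA to make no difference, matched EDTA plasma to read like treated serum, and corrected concentrations to agree across dilutions. C1r-depleted serum and purified C1s should sit near background, which will address cross-reactivity. Spike recovery alone would not convince me, since I could recover the spike and still miss the native protein.

The basis for all this is thin, comes from ELISA, and does not establish full recovery, so I will validate before reporting numbers. I will also save untreated serum, since EDTA dilutions are useless for measuring intact C1 or its activity.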